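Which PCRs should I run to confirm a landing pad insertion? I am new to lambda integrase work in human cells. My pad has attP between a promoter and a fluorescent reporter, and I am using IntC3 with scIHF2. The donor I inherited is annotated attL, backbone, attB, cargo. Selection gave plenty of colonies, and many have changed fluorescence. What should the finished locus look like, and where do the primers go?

Your most likely product is this:

flank – promoter – attP – backbone – intact attB – cargo – attL – reporter – flank.

Phage biology would lead you to pair attP with attB, or to assume that the donor sheds its backbone before integrating. But when both donor sites are on offer, IntC3 preferentially pairs the pad with attL, and everything on the plasmid goes in. To get the map, put your finger on attL and trace one full lap.

For the upstream junction, use a forward primer in the pad promoter and a reverse primer in the backbone near attL. Downstream, go forward from the end of the cargo and back from the reporter. A short promoter-to-cargo PCR would probably be blank on these clones, because the whole backbone lies between its primers.

Do screen for attB insertion and for an inserted backbone-free circle too. The bias has only been characterized in a narrow setting, and a color change cannot identify the route or prove targeting. Sequencing both junctions from subclones will show what happened in your cells.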